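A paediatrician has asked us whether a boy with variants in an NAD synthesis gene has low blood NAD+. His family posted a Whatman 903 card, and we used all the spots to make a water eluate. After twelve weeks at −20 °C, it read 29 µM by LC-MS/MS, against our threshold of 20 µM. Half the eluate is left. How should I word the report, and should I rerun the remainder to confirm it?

Write: "Deficiency cannot be excluded because of extract storage conditions. Please send a new specimen."

Although some NAD+ will have disappeared in transit, the amount in a frozen water eluate can subsequently multiply, sometimes nearly threefold. As an example, a true 16 µM, reduced to 70% by transit and extraction and then multiplied by 2.6, gives your 29 µM. We cannot work backwards, since the multiplier varies and is unestablished in deficient patients. Rerunning the remainder, even with added solvent, would repeat the error.

Send the clinic guanidinium-coated cards to disable the enzymes thought responsible, and arrange a quick, refrigerated return. On receipt, elute in water with labelled internal standard and measure without delay. Any portion you intend to freeze needs two parts acetonitrile to one part eluate first.

Have liquid blood drawn at the same visit and extracted immediately as a cross-check. Before relying on stored material in future, show that cards and extracts each keep 85–115% of their starting concentration over your holding times, including at low levels.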